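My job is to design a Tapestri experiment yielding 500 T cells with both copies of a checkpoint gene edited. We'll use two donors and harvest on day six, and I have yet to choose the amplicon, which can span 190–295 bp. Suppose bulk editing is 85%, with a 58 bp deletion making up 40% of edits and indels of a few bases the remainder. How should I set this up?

I'll be counting quite different molecules after sending them all through one procedure. Procedures tend to lose particular kinds of sequence consistently, so even a plentiful one can seem rare. Short-read bacterial assemblies drop many transfer RNA genes because they lie in repeats, and extra depth doesn't bring them back.

My candidate for loss is the 58 bp deletion. Missing it would lower apparent editing and could misclassify the very cells I want. The assembly example can't tell me that. It is a particular, thinly documented tendency of short droplet amplicons to under-report deletions over about 40 bp, even between intact primer sites, possibly because the products become too short.

A 190 bp design would leave 132 bp, well under the suspect boundary of roughly 170. I'll try 260 bp, provided the reads cover the cut. Since lengthening is unproven, I'll provisionally expect 0.85 × 0.60, or 51% reported editing. Then I'll pilot both assays on one population, compare indel lengths, and divide 500 by the pilot's biallelic fraction and genotyping rate to set the cell number.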